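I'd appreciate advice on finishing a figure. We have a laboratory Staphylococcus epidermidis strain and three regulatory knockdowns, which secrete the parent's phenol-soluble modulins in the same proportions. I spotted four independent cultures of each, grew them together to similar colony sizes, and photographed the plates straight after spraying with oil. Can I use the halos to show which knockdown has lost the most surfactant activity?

Yes, go ahead with the halos. They can misrank strains that make chemically different surfactants, because some molecules travel farther across agar than others. Your knockdowns secrete the same mixture as their parent, so differences in molecular mobility will not favor any strain, and a separate extract assay is unnecessary.

Measure from each colony's edge to its halo's edge, then plot all four cultures per strain beside the parent. The narrowest halo indicates the greatest loss, with differences inside replicate error counted as ties. Label the axis as halo width, since you have not measured peptide concentration.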